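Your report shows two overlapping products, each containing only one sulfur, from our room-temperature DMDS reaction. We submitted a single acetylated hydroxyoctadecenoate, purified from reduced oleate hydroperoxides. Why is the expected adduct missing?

The most likely reason is that your acetate is allylic and has undergone substitution instead of addition. Oleate hydroperoxides carry their oxygen next to the double bond, and reduction and acetylation preserve that arrangement. With iodine and DMDS at room temperature, the acetate slowly leaves and a methylthio group enters at either end of the allylic system, probably through an allylic cation. One pure compound then gives two closely eluting isomers, each with one sulfur and a remaining double bond, so this result doesn't suggest poor purification.

You can check this in the existing spectra. Assuming a methyl ester, the starting mass is 354 and the normal adduct would be 448. Substitution products would be 342, probably with ions at 295 or 294 from loss of the sulfur group, and no acetic acid loss. Step through the overlapping peaks for cleavage beside the carbon bearing sulfur, which should give m/z 199 and 229 if the allylic unit spans carbons 8 to 10, or 185 and 243 for carbons 9 to 11.

More time is unlikely to help, as these thioethers dominate even after several days, with only a minor share of tris(methylthio) products (mass 436). They locate the three-carbon allylic unit, but not the original double bond within it. I'd proceed as follows:

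1. Take 20 to 50 micrograms of the unacetylated hydroxy ester. If you only have the acetate, treat it with 0.5 M sodium methoxide in methanol at 50 °C for about 30 minutes, neutralize and extract. Avoid strong acid, which causes rearrangement and dehydration.
2. Silylate half with 25 µL each of BSTFA and pyridine at 60 °C for 30 minutes, and submit it for GC-MS. Expect a dominant ion at m/z 241 for the 8-hydroxy-9-ene, 227 for the 9-hydroxy-10-ene, 271 for the 10-hydroxy-8-ene or 285 for the 11-hydroxy-9-ene.
3. Hydrogenate the other half over platinum oxide, then silylate it. The pairs 243/245, 229/259, 215/273 and 201/287 confirm an OH at carbon 8, 9, 10 and 11, respectively.

Given the known origin of your compound, those two runs should settle both positions. If you need direct evidence for the double bond, try DMDS on the unacetylated hydroxy ester for a day at room temperature. That should give mainly the normal adduct, but avoid acid hydrolysis afterwards, which destroys it and again leaves mostly thioethers. Osmium tetroxide dihydroxylation followed by silylation is the fallback. For geometry, proton NMR of the starting ester gives an olefinic coupling of about 15 Hz for trans or 11 Hz for cis.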